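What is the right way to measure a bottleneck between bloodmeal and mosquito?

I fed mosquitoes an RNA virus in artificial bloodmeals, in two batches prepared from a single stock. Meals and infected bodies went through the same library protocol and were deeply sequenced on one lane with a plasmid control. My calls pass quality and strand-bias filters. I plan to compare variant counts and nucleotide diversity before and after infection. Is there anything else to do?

A direct comparison could overstate the bottleneck or hide diversification. Bloodmeal RNA can carry a batch-specific excess of rare G>U calls, enough to inflate diversity severalfold. The likely cause is oxidized guanine pairing with adenine during copying. Once in cDNA, those errors pass your filters, and avoiding acoustic shearing does not prevent them. Check the substitution spectra before trusting your baseline.

1. Call each sample separately at matched depth and keep the rare variants. Estimate background from the plasmid, remembering that it never met blood and cannot reveal damage there.
2. Count all twelve substitution types in genome orientation, without merging G>U (G>T in reads) and C>A. Calculate each X>Y rate as Y bases at consensus X sites divided by total depth at those sites.
3. Compare both meal batches, the bodies and any blood-free stock, and plot calls along the genome, colored by type. This is the deciding step. Scattered, rare G>U enriched only in meals suggests damage. Enrichment in every library suggests something shared, such as preparation. If spectra are comparable, skip the correction.
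4. Replace an affected baseline with an unaffected meal from that stock, or sequence the stock. If neither is possible, exclude G>U within the frequency range showing the excess from meals and bodies alike. Mark those calls as uncertain, because some may be real.
5. Recompute every metric with and without G>U in all samples, including metrics based on raw counts. Per-site diversity is approximately 1 − Σp², for allele frequencies p. See whether the meals now agree better and whether their difference from bodies remains.

A blanket 2% cutoff is a poor shortcut, since real input variants may lie mostly below 1%. Agreement between replicates is also insufficient, because a whole batch can share the bias. The evidence is narrow, oxidation has not been tested directly, and these corrections are precautions, so filter only if your data call for it.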